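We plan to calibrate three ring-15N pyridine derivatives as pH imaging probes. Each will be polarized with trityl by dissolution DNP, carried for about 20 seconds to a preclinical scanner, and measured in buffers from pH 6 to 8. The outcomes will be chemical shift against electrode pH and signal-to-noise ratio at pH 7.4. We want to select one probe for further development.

Transfer conditions will be fixed before ranking, because dissolving directly in the calibration buffers could make a good probe look useless. In at least one setup, ring-15N nicotinamide loses its signal during neutral transfer, even with D2O or a transfer magnet, but keeps it at pH 12–13. Laboratories differ on this, and whether base helps our derivatives remains to be tested.

For each probe, we will dissolve matched 50 mg samples in 4 mL of either neutral medium or pH 13 medium (40 mM Tris, 0.2 g/L EDTA, roughly 0.15 M NaOH). Batch, EDTA, route and delay will be identical.

At the scanner, 500 μL of basic solution will receive about 10 μL of concentrated HCl, adjusted beforehand on unpolarized material. We will shake for 4 seconds, acquire immediately and confirm the pH. Signals will be compared after this step, which typically costs nicotinamide about 80% of its polarization.

Each probe will be calibrated and ranked using basic transfer if that is clearly better and sufficient for imaging, or neutral transfer if that gives a usable signal at least as strong.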